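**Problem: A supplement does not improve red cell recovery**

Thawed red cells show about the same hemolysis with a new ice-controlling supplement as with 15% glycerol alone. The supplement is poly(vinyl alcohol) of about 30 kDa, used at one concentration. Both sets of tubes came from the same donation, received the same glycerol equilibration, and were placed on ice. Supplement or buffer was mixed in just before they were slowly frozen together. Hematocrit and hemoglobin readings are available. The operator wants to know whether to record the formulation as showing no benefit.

Cold, last-minute addition is a concern with a small molecule such as β-PMP-Glc, which may need to enter cells or interact with their membranes. That compound can help after 5–10 minutes at room temperature yet do harm without them. Here, however, the supplement is a large polymer that acts on ice outside the cells. There is no uptake to wait for, so mixing on ice gives no reason to discard the comparison. Evaluate it in the ordinary way.

1. Confirm that the polymer stock was fully dissolved and evenly mixed, and that final glycerol, salt and cell concentrations matched between groups.
2. Review the freezer log. A suitable slow cycle nucleates at −5°C, holds for five minutes, and falls at 1°C/min to −40 or −50°C before transfer to −80°C. An early transfer can improve the control enough to hide a difference.
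3. Verify that both groups were thawed at 37°C and sampled after the same delay.
4. Work out each tube's percent integrity from 100 × [1 − (1 − hematocrit) × free hemoglobin / total hemoglobin]. Use the supernatant for free hemoglobin and write hematocrit as a fraction.
5. Subtract the control mean from the supplemented mean, and report the difference with its uncertainty. Repeat with further donations before generalizing, since replicate tubes from one donor do not capture variation between people.
6. If the checks pass and the difference is within ordinary scatter, record no detectable benefit at this concentration and cooling rate. A series of warm incubations is not needed to support that entry.
7. If the polymer remains of interest, test higher and lower concentrations with the same cold handling. Judge them on thawed cells, and measure methemoglobin in any promising formulation.

A polymer can restrain crystal growth without improving survival, so an unchanged recovery is a credible outcome.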